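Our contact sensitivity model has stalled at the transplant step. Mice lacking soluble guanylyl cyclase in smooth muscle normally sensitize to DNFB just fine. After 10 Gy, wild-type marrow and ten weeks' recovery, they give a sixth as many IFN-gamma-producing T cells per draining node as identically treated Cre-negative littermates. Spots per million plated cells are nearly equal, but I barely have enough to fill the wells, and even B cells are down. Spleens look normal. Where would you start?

I'd start by checking whether the nodes swell after DNFB, relative to vehicle-treated chimeras of the same genotype. Equal spots per million with fewer B cells means the whole node is short of lymphocytes. With normal spleens, my bet is that the mutant nodes fail to trap circulating cells when inflamed. This can happen in irradiated iNOS-deficient hosts even though intact knockouts swell normally, and your mice lack the nitric oxide receptor in smooth muscle. Poor vasodilation is a plausible but unproven cause, and your strain may behave differently.

Compare vehicle and DNFB groups using counting beads, keeping draining, nondraining and mesenteric nodes separate. Include unirradiated mice of both genotypes. For each, divide DNFB by vehicle geometric mean counts, using total cells and then B cells as bystanders. The pattern tells you what to pursue:

- If resting nodes are normal but the ratio stays near one while controls swell, trapping has failed. Suspect blood supply or lymph drainage. Nitric oxide regulates both arteriolar tone and lymphatic pumping, and irradiation could expose a previously compensated defect. Two days after DNFB, transfer 5 to 10 million labeled wild-type lymphocytes intravenously and compare node and spleen recovery at two hours, allowing for node size. Check drainage with intradermal Evans blue, and count migrant dendritic cells a day after FITC painting.
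- If resting nodes are already small, suspect poor stromal recovery or lymphocyte entry. Stroma and vessels remain host-derived, and smooth muscle Cre drivers can also hit pericytes and some reticular cells. Stain sections for PNAd, podoplanin and CCL21. Then run the homing assay in unsensitized mice.
- If intact nodes look comparable but yield few cells, suspect recovery from fibrotic tissue. Weigh them and try gentle collagenase and DNase digestion.

Check blood lymphocyte counts and donor T and B cell chimerism in the same mice, since a normal-looking spleen can hide uneven reconstitution. If these lag, retest at 14 to 16 weeks. Also, if your driver is the original Y-linked Myh11-CreERT2, Cre-negative littermates are female, so you need Cre-positive males without floxed alleles as controls.

If trapping has failed, report the effect on T cell expansion as unresolved, since even equal frequencies don't establish comparable priming conditions. Use your unirradiated conditional mice where possible, or try busulfan conditioning to test whether the defect depends on radiation, checking swelling again. Meanwhile, pool the same draining nodes within each mouse, plate fewer cells equally across groups, and report both frequency and total responders. Ear swelling after challenge will tell you whether the deficit matters functionally.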